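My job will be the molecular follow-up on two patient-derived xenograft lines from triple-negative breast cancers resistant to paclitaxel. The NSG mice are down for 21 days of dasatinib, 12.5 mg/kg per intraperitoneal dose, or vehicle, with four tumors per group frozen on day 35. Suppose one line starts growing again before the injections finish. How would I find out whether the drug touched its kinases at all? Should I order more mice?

My instinct is to order them, since two weeks is a great many half-lives. But that would waste good tissue. In these models, phosphorylation of Src family kinases, their substrates and other dasatinib targets is still down at that point, including in tumors that regrow on treatment. I should expect it in both lines, and I mustn't read it as growth control.

I'll hold the mouse order, enrich phosphotyrosine peptides from the day 35 tumors for mass spectrometry, and compare each line with its own vehicle group, looking for a coordinated drop across those targets.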